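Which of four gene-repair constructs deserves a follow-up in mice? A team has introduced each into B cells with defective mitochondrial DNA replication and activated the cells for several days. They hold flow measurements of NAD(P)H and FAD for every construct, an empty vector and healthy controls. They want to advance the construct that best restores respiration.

Let N and F be the median NAD(P)H and FAD intensities. The ratio R = F/(N+F) rises whenever N falls at constant F.

Acute inhibition slows NADH oxidation, increasing N and lowering R. This suggests choosing the highest R. However, in activated cells N = N₀ + A, where N₀ is the resting signal and A is the activation gain. Chronic replication defects can leave A near zero. With similar F, the mutant value F/(N₀+F) exceeds the healthy value F/(N₀+A+F). The highest score could thus belong to a failed repair. Each unknown needs its own measurement.

1. To find A, measure resting and activated cells of every group within matched surface-marker subsets. Include same-culture controls where available.
2. Since fuel affects N, equilibrate aliquots with and without glucose for 45–60 minutes, and keep the temperature constant.
3. Obtain N at 450/50 and F at 560/40 under 355 nm excitation. Exclude interference from antibodies and reporters, and report both signals.
4. To expose respiration, add oligomycin, titrated around 10 µM, and calculate ΔN = N(plateau) − N(baseline). Blocking ATP synthase backs up NADH where coupled respiration was consuming it. This is the key test: repair should restore ΔN, whereas high R with negligible ΔN suggests continuing deficiency.
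5. Give separate starved cells 10 mM glucose. Rising N and falling R demonstrate glucose use, which may be stronger in unrepaired cells.
6. Follow oligomycin with about 5 µM FCCP, which should undo the rise in healthy cells. If adding rotenone and antimycin A afterward, at 1 µM each, read repeatedly because mutants can briefly overshoot.
7. Shortlist constructs that restore A and ΔN, then choose by oxygen consumption, since R cannot rank genotypes.

The premise that A stays small rests on limited evidence, with mixed findings elsewhere, so check it in the empty-vector cells. Separating NADH from NADPH, or pool size from oxidation, requires biochemical assays.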